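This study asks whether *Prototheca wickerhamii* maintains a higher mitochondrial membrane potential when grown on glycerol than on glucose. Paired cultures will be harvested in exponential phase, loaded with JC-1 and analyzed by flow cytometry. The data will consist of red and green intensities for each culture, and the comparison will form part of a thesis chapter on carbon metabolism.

A higher JC-1 red/green ratio in this organism can occur under conditions that should abolish the potential, namely exposure to CCCP. Ranking the media by ratio could therefore mislead. How widely this happens across strains and protocols is unknown, so each medium will have its own control.

Each culture will be split into vehicle, a CCCP dilution series and unstained blanks. After identical dye loading and blank subtraction, we will review both channels and calculate R = red/green. The deciding quantity is R(CCCP)/R(vehicle).

Only if that quantity is clearly less than 1 in both media will R(glycerol)/R(glucose) be provisionally interpreted as a difference in potential. A firm conclusion will also need an independent potential probe, itself verified with an uncoupler.

Otherwise, the chapter will describe a staining difference, if any, without ranking the potentials in either order, because dye uptake, efflux or aggregation could be responsible. Membrane integrity and reactive oxygen species will be measured at harvest for context, but cannot override a failed control.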